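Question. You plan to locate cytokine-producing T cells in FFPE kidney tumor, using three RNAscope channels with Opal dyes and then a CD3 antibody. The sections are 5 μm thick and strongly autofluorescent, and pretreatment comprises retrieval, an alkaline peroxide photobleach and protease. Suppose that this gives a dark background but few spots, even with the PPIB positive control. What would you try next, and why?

Model answer. The harshest treatment comes before any reagent is applied, as though nothing added later could withstand it. Such assumptions often underrate what survives, because a measurement needs only enough of one feature to remain. In mass spectrometry, the bond joining ubiquitin to cysteine is reputedly fragile, yet with plenty of material and no reducing agent, enough endures boiling and digestion to be identified.

Here the underrated structure is the assembled tree of probes and amplifiers. Sparing it has a price, since bleaching before hybridization weakens staining, probably through alkaline damage to the RNA. Sparse spots could then lead us to discard usable blocks or call active T cells silent.

I would next hybridize, apply AMP1–3, rinse in PBS and only then bleach, while there is still no HRP reagent or dye to harm. The slides would spend 30 minutes on a white lightbox in fresh PBS containing 4.5% hydrogen peroxide and 24 mM NaOH. Thorough water and buffer rinses would precede channel development, with CD3 last. As support for this order is qualitative, I would include an unbleached neighbouring section. PPIB counts should match it, and if they fell short I would shorten the bleach, keeping it after AMP3.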